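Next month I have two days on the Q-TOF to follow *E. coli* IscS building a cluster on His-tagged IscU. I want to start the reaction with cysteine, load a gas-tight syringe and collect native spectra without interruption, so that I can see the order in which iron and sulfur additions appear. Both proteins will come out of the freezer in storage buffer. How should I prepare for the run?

Whatever I spray from must also support catalysis. My habit would be ammonium acetate, but it inhibits this assembly reaction, and I could spend both days blaming my proteins.

So the spectrophotometer comes first. I'll follow 456 nm anaerobically for about 25 minutes in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl, all at a measured pH of 8.0 with identical protein and reagent concentrations.

My first candidate for infusion, copied whole, is anaerobic 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. I expect less cluster absorbance than a typical Tris recipe gives, and some decay. I'll treat the spectra as trends to compare with the optical trace.

If acetate matches Tris, I'll keep it. If formate clearly beats acetate, I'll infuse in formate. If both lag equally, I'll react in Tris/NaCl and exchange timed aliquots into 250 mM ammonium acetate, pH 8.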